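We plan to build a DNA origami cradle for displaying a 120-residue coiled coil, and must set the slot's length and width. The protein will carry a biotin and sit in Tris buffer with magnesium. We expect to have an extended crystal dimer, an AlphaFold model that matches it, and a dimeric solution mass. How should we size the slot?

Your three sources could all let the same error through, in which case agreement offers little protection. Two stains for DNA damage that report on one signalling pathway can both clear while the DNA stays broken.

Likewise, lattice and predictor can prefer the same wrong fold, probably because competing packings cost similar energy. Your chains could really be hairpins, paired into a stubby four-helix dimer of identical mass. A slot copied from the crystal would then be too long and too narrow.

Measure the protein by size-exclusion-coupled small-angle X-ray scattering in your buffer. An extended dimer should be about 180 Å long with a cross-sectional radius of 8–9 Å, and a folded one about 90 Å with 10–14 Å. Size the slot around a model that matches both measurements and the full curve.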